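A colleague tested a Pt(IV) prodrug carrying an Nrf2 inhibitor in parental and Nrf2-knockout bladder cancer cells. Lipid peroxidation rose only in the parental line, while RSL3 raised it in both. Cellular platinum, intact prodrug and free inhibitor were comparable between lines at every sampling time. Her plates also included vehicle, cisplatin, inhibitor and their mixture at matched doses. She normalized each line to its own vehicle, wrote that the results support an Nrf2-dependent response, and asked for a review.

Her reading is sound. A silent knockout can mislead when the deleted gene also sustains the reduction that activates a prodrug, because the cells may then receive less active compound. Here, platinum, intact prodrug and free inhibitor were comparable throughout. Both lines took up the drug and released its cargo alike, so the ordinary genotype comparison applies.

She can finish the analysis in the usual way.

1. Keep dividing each treated value by the vehicle value for the same line and experiment. Show the unnormalized baselines too, so that readers can see where each line began.

2. Compare the treatment effect between genotypes directly, using independent experiments as replicates and giving a confidence interval. Significance in one line and its absence in the other is not itself a test of the difference.

3. Display RSL3 next to the prodrug. It shows that the knockout signal could have risen, which excludes an assay ceiling.

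4. Put the platinum and release time courses in the same figure. Labs report differing requirements for Pt(IV) reduction, so anyone moving to another compound or cell line should check those quantities there. For this pair of lines, she already has the answer.

5. Use the existing free-drug wells to describe each payload's contribution. Dependence on Nrf2 leaves room for a role for platinum, and comparing the mixture with each single agent addresses that role.

There is no reason to delay the report for glutathione depletion or a search for the cellular reductant. Those experiments would explore how the compound is activated, while her conclusion requires only that activation be comparable. Even low glutathione in the knockout would not overturn a direct measurement of release.

The review approves her sentence as written. The loss of the response in the knockout supports Nrf2 dependence of the prodrug's effect on lipid peroxidation in these cells.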